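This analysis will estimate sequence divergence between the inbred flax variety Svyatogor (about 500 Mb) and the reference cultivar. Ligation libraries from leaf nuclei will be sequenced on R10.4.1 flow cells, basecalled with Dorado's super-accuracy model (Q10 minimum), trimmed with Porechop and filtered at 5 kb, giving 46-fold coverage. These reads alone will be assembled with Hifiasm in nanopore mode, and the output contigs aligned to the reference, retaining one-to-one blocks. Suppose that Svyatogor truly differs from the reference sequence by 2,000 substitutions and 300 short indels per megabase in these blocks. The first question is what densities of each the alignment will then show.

Let's write the observed density as the true differences plus the assembly errors, minus whatever the alignment misses. We already have the first term, 2,000 substitutions and 300 indels per megabase, so we need to size the other two.

Our main worry is that basecalling errors survive into contigs that we never polish. Q10 is only the floor, and typical super-accuracy R10.4.1 reads are around 98 to 99% accurate. With 46-fold coverage, Hifiasm's read correction outvotes the random errors very effectively, and an inbred line gives it little heterozygosity to untangle. What survives are errors shared between reads, mostly in the lengths of long homopolymers and short tandem repeats, with some in methylated contexts.

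How many would it take to matter? To inflate substitutions by 10%, we need 200 false ones per megabase, which is about Q37 from substitutions alone. As a rough estimate, this chemistry and depth should give a consensus of Q45 to Q50 or better, or about 10 to 30 errors per megabase, mostly indels. That barely touches 2,000 substitutions and adds perhaps 3 to 10% to the indels. Even a disappointing Q40 assembly would leave substitutions close to the truth, although it could raise indels by up to a third.

We might also wonder whether flax's duplicated genome leads us to align paralogues and count their differences. At 0.2% divergence, however, the true counterpart is a much better match than an anciently duplicated copy, and long one-to-one blocks anchor it well. Such low divergence also means that the aligner will miss very few variants within those blocks.

So we should expect the alignment to show essentially the true densities: about 2,000 substitutions per megabase, or 0.2%, and about 300 short indels per megabase, probably slightly high at roughly 310 to 330. The unpolished assembly is adequate for this estimate.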